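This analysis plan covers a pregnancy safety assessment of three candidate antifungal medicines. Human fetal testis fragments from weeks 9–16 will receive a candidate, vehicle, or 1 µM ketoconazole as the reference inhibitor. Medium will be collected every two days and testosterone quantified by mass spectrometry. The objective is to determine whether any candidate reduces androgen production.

Testosterone in medium reflects both Leydig cell stimulation and remaining enzyme activity, so added hCG can conceal partial inhibition and make a drug look harmless. All drug and vehicle arms will therefore omit hCG, with 1 IU/mL reserved for a separate responsiveness arm. Unstimulated output pooled over 14 days should suffice, even after the first trimester. Suppression will equal 100 × (1 − treated/same-fetus vehicle mean). Because findings differ across laboratories and may not extend to these candidates, we will first verify reference suppression with and without hCG.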